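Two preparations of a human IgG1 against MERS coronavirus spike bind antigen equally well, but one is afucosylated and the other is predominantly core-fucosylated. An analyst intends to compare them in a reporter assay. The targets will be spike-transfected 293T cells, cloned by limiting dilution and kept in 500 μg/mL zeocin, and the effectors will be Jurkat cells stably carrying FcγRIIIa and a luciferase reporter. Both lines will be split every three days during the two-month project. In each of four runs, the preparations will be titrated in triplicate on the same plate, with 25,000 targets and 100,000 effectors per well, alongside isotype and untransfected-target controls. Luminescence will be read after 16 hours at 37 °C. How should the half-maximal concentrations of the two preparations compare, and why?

Two months of splitting every three days amounts to about 20 passages, over which spike or FcγRIIIa expression could drift. That could change the signal window and absolute half-maximal concentrations between runs. To distort the comparison, however, it would have to affect the preparations differently, and both are titrated on the same plate against the same cells. The targets are also clonal and under selection, and a serious loss of expression in either line would be obvious as a collapse of both curves. Drift might add some scatter to the potency ratio, but it will not reverse the ranking.

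The afucosylated preparation should have the clearly lower half-maximal concentration, by roughly severalfold to a few tens of fold, and it may also reach a higher plateau. Core fucose on the Asn297 glycan hinders contacts with the Asn162 glycan of FcγRIIIa, so its absence markedly increases receptor affinity. With antigen binding equal, less afucosylated antibody is needed on each target to cluster the receptor and induce luciferase, and that advantage should appear in all four runs.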